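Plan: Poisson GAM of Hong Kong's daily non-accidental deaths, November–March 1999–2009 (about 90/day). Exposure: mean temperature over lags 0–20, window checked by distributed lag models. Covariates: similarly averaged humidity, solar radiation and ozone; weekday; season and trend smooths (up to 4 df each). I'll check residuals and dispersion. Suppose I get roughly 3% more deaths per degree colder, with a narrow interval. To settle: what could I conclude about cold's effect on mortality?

The first thing I would ask is what else a cold three-week spell carries into your model, and influenza is the obvious passenger. Its regular winter rise will be largely absorbed by the season smooth, so confounding requires epidemics to coincide with weather that is unusually cold for the date. At 3% per degree, a spell three degrees below normal means about 9% more deaths, or eight a day. As a rough estimate, that is comparable to the excess near a substantial influenza peak, so such peaks would have to track cold anomalies closely across ten winters. Their timing in Hong Kong varies too much for that to be likely. Where cold itself promotes transmission, those deaths are also part of its total effect. I would expect adjustment to trim your estimate only modestly.

The smooths also do more than remove nuisance variation, since they compete with a slowly changing 21-day average. However, four degrees of freedom over five months can follow the broad seasonal shape while leaving irregular cold spells to identify the slope. Leftover autocorrelation could make the interval too narrow, but your residual checks address that, and it would not plausibly erase an effect this large.

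Finally, the averaging itself spreads the effect evenly over lags that probably contribute unequally. Your distributed lag check covers this, and three weeks is long enough to net out deaths brought forward by only a few days.

You could reasonably conclude that cold raises cool-season non-accidental mortality in Hong Kong, by about 3% for each degree of lower mean temperature over three weeks. That is roughly 2.7 extra deaths a day per degree, within the observed temperature range. Report it as an observational estimate of the cumulative effect, including any part mediated by infection, without implying that it measures years of life lost.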